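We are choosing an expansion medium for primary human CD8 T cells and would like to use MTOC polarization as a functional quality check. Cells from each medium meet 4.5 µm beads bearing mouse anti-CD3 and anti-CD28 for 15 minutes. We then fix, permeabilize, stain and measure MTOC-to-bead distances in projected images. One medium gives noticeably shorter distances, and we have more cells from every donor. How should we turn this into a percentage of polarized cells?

First establish which beads are outside the cells. Primary T cells can engulf antibody-coated beads, bringing them near the MTOC without a surface synapse. A medium that favors uptake could therefore win your comparison, and projections would hide the reason.

1. Repeat the 15-minute stimulation and fix the cells.
2. Before permeabilizing, add fluorescent anti-mouse IgG. Exposed beads will label, while enclosed beads will not.
3. Wash, permeabilize, stain with rabbit anti-tubulin and phalloidin, and acquire z-stacks.
4. Report the fraction of beads enclosed or deeply wrapped for each donor and medium.
5. If uptake is rare, score only confirmed external beads. Count an MTOC as polarized when it is less than 4 µm from the bead's center, or 1.75 µm from its surface.
6. If uptake is common, the leftover cells may be atypical. Instead, settle anti-CD3-labeled cells on glass coated with anti-mouse IgG, and count MTOCs that are centered and at the glass in side views.

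Experience with uptake differs between labs, and its effect on scores is unmeasured, so let your own counts decide.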